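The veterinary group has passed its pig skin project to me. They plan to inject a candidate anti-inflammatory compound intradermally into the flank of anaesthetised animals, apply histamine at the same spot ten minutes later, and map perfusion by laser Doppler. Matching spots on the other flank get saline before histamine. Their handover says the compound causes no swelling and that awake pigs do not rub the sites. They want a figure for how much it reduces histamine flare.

Each map will be the combined result of a needle, a volume of fluid, a compound and histamine. The first three can raise perfusion through weak nerve activation or direct action on vessels, with no swelling or rubbing to warn me. In human forearm, 100 µl of saline flares over roughly 3 cm², and 1 mg furosemide makes that about twice as large. If our compound does likewise, its own flare could hide real inhibition.

I cannot borrow those numbers for pigs or another drug, and even the human reports are inconsistent, so I need to check in our animals. I will add compound-only and saline-only sites of equal volume, scanning before injection, every minute for ten minutes, and on through the histamine readout. Flare will be the connected area around the puncture lying more than two standard deviations above that site's baseline pixel mean.

Within each pig, I will work out compound minus saline without histamine and take it away from compound minus saline with histamine. I will report both differences too, because flares sharing the same skin need not be additive.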